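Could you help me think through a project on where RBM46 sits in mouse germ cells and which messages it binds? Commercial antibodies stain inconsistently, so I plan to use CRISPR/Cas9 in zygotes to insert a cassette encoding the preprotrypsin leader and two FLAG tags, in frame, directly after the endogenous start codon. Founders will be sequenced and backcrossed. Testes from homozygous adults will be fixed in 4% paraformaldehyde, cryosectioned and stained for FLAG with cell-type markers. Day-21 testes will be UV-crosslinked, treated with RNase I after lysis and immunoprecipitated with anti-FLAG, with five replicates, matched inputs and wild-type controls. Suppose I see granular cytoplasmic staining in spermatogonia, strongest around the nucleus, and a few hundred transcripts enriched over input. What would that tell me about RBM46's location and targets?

I'll start with what each part of the cassette does to the protein. Two FLAG tags are small and usually tolerated. The preprotrypsin leader, though, is a secretory signal peptide, used in expression vectors to export FLAG fusions. Placed directly after the start codon, it should engage the signal recognition particle and send nascent RBM46 into the endoplasmic reticulum, where the leader is cleaved and FLAG stays attached. RBM46 normally meets its RNAs outside that compartment. Some molecules might escape targeting, but most would have to escape for the staining to be representative, and I'd expect the reverse.

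Granular staining concentrated around the nucleus is just what protein in the reticulum and Golgi would give, although it could easily pass for germ granules. Homozygotes would also have no normal allele. Since RBM46 is needed for germ cells to progress into and through meiosis, I'd expect small testes with arrested spermatogenesis, so apparent restriction to spermatogonia could reflect loss of later cells.

Could the crosslinking rescue the target list? UV captures direct contacts, and protein inside the lumen has essentially no access to messages. Enriched transcripts could come from a small cytosolic fraction, from nascent tagged chains on ribosomes, or from background and association after lysis. A few hundred hits are plausible that way. Wild-type controls would reveal antibody background but not mistargeting, and their cell composition may differ too.

So these results would show which surviving cells express the allele, but would establish neither native RBM46's location nor its normal targets. I'd remove the leader and insert only the FLAG tags with a short linker, then confirm normal fertility, testis histology and protein size in homozygotes before mapping. If the line already exists, co-staining for calnexin or PDI and a Golgi marker, together with a protease protection assay, should expose the misrouting.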